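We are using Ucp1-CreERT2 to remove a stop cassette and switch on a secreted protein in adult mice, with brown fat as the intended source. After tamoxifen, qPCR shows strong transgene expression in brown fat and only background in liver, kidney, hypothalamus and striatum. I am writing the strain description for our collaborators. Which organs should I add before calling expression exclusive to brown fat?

Let a fluorescent reporter choose them, because a longer list can still miss tiny structures. Ucp1-CreERT2 can recombine in a small fraction of choroid plexus cells despite negative qPCR elsewhere, so your protein might enter cerebrospinal fluid.

Cross the driver to Rosa26-tdTomato, induce as usual, and survey organs and brain sections with the plexus intact. Dissect fluorescent sites separately and assay your transgene. Meanwhile, list the tissues tested and name the choroid plexus as unexamined. Evidence for that site is limited and qualitative, and your cassette may behave differently.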